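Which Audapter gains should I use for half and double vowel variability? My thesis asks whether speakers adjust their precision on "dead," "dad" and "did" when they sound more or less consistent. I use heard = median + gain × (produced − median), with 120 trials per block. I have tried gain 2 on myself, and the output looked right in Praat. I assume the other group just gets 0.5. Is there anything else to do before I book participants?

Yes, pilot the reduction separately, starting at gain 0. A setting of 0.5 will probably be too weak.

Audapter has to estimate and move formants on the fly, and it does neither perfectly. Its errors matter little beside a doubled deviation, which is why your check could look fine. When you shrink an already small deviation, they can make up most of what is left. Be prepared for about half to survive at zero. That is a rough guide from one implementation, with intermediate gains and audibility untested, so calibrate your rig.

Record the microphone and the headphone feed for several pilot speakers, and track both in Praat. Do not substitute the logged targets, which merely repeat your formula. Take the same 40–60% stretch of each vowel in both signals, adding 5–30% if you care about correction within the vowel.

Next, get offline baseline medians for every speaker, vowel and window, and calculate these quantities:

- Each formant in cents is c = 1200 × log2(F / baseline median).
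- Each trial's distance is D = sqrt(c1² + c2²).
- Each speaker's ratio is R = mean heard D / mean produced D.

Let R pick the setting. Stay near zero unless it comes out clearly under 0.5. Also run gain 1, which should return roughly 1, and look through the tracks, since Praat's own mistakes or a steady offset can push R upward.

In the thesis, give R for the whole sample and apply an exclusion rule chosen beforehand, such as R of at least 1 in the reduction group. Plot production in bins of about 15 trials, as changes may emerge within a few dozen trials yet disappear in a block mean. Check 95% ellipse areas before calling increased distance a loss of precision, because drift increases it too. If behavior stays the same, conclude only that the reduction you measured had no detectable effect.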